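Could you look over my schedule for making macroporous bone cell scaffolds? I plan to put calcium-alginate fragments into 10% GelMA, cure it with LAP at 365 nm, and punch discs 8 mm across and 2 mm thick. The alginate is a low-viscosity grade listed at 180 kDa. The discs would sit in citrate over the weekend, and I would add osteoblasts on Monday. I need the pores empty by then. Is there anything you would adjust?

The figure that catches my eye is 180 kDa. Citrate will liquefy your fragments, but chains that long are likely to be inside the discs on Monday, probably because the cured network hinders their diffusion. I would postpone seeding and proceed as follows.

1. Reduce the chain length, which matters most. Three days of covered stirring at 80 °C and 20 mg/mL should bring it near 16 kDa.
2. Dialyze against water with a 3.5 kDa membrane, since 12–14 kDa tubing could lose your product. Freeze-dry a small batch to save time.
3. Cast trial discs with fluorescein-labeled versions of both the heated and the original alginate.
4. Soak them for 48 hours at 37 °C in 55 mM citrate in phosphate-buffered saline, and compare images of their cores before and afterwards.

Experience elsewhere is mixed, so do run that trial. The two-day guide also rests only on qualitative imaging of small, 1 mm discs, and yours are twice as thick. If the cores still glow, soak longer and measure the chain length by gel permeation chromatography.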